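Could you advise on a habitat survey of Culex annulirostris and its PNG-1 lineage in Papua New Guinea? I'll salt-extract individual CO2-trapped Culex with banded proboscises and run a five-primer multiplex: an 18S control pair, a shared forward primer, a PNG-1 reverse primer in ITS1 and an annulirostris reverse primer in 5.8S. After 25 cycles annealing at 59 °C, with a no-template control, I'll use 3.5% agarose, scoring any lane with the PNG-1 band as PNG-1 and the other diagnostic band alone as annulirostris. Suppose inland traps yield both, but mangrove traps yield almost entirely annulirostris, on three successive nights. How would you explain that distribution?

This multiplex gets its specificity from the reverse primers. ITS1 evolves quickly, so a primer there can distinguish a lineage such as PNG-1. The 5.8S gene is highly conserved, and a primer there is very unlikely to separate close relatives, even at 59 °C. With a shared forward primer, your "annulirostris" band therefore probably means only that the specimen is a related Culex. Neither the 18S control nor the no-template control tests that specificity.

This would matter little if only your two targets entered the assay, but Culex sitiens and Culex palpalis also have banded proboscises and occur in Papua New Guinea. Culex sitiens breeds in brackish and salt water and is often abundant around mangroves, whereas annulirostris breeds mainly in fresh water.

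The likeliest explanation is that much of your mangrove catch is Culex sitiens being scored as annulirostris. Three nights of agreement would simply repeat the same misidentification. Some true annulirostris could fly in from nearby fresh water, and the inland "annulirostris" could include palpalis. The scarcity of PNG-1 in mangroves may well be real, but these gels would not show that annulirostris tolerates that habitat better.

Before interpreting the distribution, sequence COI or ITS1 from a sample of the "annulirostris" extracts from each habitat, and run verified sitiens and palpalis DNA through the multiplex. Then rescore the survey using species-specific primers or a validated ITS1 restriction digest.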